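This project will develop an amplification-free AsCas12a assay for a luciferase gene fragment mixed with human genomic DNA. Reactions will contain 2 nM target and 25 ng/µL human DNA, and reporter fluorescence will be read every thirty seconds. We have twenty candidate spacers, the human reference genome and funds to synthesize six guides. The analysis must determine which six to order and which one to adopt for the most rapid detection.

The obvious first step would be to count genomic sites with a PAM and a matching seed, then order the guides with the fewest. That ignores the time spent at each decoy. Even at equal decoy frequencies, slowdowns can differ severalfold between guides.

We will therefore rank primarily by seed composition. For the first eight PAM-adjacent spacer bases, read on the guide strand, we will calculate purine, GC and uracil fractions. Seeds with at least five purines will take priority and will be ordered by increasing GC content. Pyrimidine-rich seeds will be demoted, especially when uracil dominates. Decoy counts will serve as an additional check, chiefly for abundant repeats.

The top six guides will be run in triplicate with and without human DNA. After subtracting no-target controls, we will measure the time to half of plateau fluorescence and report robustness as r = (half-time with background) / (half-time without background).

We will adopt the guide with the shortest half-time with background. This measurement overrides the ranking, which has limited support from synthetic random DNA and admits exceptions.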